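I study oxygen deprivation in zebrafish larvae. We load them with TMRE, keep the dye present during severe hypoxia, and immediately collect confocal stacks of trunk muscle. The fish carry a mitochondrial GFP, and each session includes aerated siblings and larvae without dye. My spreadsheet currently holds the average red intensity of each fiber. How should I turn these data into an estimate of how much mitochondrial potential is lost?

Go back to the slices first and look for bright dots within the mitochondria. In worm muscle, including wild type, hypoxia produces protein aggregates that take up TMRE. They can prop up a cell's average while its mitochondria depolarize. Whether fish muscle does this needs checking, so skip the exclusion below if dots are absent.

Subtract the background of undyed larvae and build a generous mask from GFP in unsaturated, focused slices. If dots are present, tune a detector's size, roundness and local contrast against blinded hand markings, and lock it for both groups. Expand each detection by about one resolution width and cut it from the mask. Take the median remaining TMRE intensity per larva, relative to that day's aerated siblings. Give dots per field and the fraction of area removed as separate results.

Small, polarized mitochondrial fragments can look similar, so test the detector against an aggregate reporter if one is available. Also verify that FCCP abolishes the retained signal, and show the hypoxia effect with and without exclusion across several detector settings.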